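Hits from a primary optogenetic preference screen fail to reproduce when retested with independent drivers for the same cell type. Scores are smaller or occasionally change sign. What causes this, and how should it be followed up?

Smaller scores are usually the winner's curse: hits were selected partly for lucky noise, so they shrink on retesting, and weak ones can cross zero. A reproducible sign reversal suggests that the drivers really differ. After selection noise, I'd consider these causes in order:

- Genetic backgrounds differ in baseline light preference. Compare each driver with its matching empty GAL4 or empty split, rather than zero, and include flies without retinal.
- Off-target cells drive the original phenotype. Image the effector's own tag in brain and nerve cord, then remove suspect expression with an intersection.
- Drivers differ in strength or subtype coverage. Count labelled cells and test three or four light intensities, since preference can change with activation level.

The quickest way to separate these is to rerun the original driver beside the new ones and their controls, using fresh crosses interleaved over at least three days. Size the experiment for about half the screen effect. With a between-group SD of 0.15, 16 groups per genotype gives roughly 80% power for a PI difference of 0.15.

If the original shrinks too, it was selection noise or a batch effect. If the drivers agree after subtracting their controls, it was background. If only the original holds, investigate its expression. I'd assign a phenotype to a cell type once two independent drivers agree, and report the retest effect sizes.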